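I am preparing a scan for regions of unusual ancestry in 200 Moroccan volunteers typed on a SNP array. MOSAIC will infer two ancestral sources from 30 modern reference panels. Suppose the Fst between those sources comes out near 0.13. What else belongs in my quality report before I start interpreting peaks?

The customary argument is that sources so divergent must be easy to tell apart, but among real human MOSAIC fits, higher source Fst brings essentially no gain in expected accuracy. Add two quantities to the report.

The first is expected accuracy itself. With X the haploid ancestry probabilities at G positions, use [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] and average across ancestries. Expect true accuracy to be lower.

The second is Rst, which captures how differently your references relate to the sources and has a modest association with expected accuracy. Sort segments by their most probable ancestry into sources a and b. Estimate each source's Fst, F, against each panel p, then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels.

Rst lacks a recognised threshold. If it looks low beside comparable fits, see whether one panel is nearest to both sources, and cross-check the admixture date. Where the panels seem responsible, closer donors are the first thing to try. Let these two quantities, rather than 0.13 alone, decide whether the scan begins.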